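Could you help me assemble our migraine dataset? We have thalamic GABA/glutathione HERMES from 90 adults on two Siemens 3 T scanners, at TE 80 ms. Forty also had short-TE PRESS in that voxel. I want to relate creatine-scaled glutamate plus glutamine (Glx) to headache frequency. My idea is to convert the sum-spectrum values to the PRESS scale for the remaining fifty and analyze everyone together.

Keep PRESS primary for the forty, and do not fill its gaps with converted values. Neither HERMES spectrum reliably orders adults as PRESS does, and your headache analysis depends on that order. Rescaling cannot repair it.

Although the sum avoids subtraction, expect its thalamic coefficient of variation (SD/mean) to be around 45–70%, against 30–40% for the GABA difference spectrum. It can also vary with linewidth. Other labs report mixed results, so test your own data as follows.

1. With headache data hidden, calculate each measure's coefficient of variation and linewidth correlation on each scanner. Review frequency drift, which changes Glx co-editing.
2. In the paired scans, compare each HERMES estimate with PRESS using a consistency intraclass correlation and a Spearman correlation controlling for linewidth. Consider substitution only if consistency exceeds about 0.75.
3. Regress the paired percentage difference on the pair mean. A slope suggests that bias changes with Glx level.
4. Explore all ninety separately using difference Glx, with sum Glx as a sensitivity analysis. Adjust every headache model for linewidth and scanner.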